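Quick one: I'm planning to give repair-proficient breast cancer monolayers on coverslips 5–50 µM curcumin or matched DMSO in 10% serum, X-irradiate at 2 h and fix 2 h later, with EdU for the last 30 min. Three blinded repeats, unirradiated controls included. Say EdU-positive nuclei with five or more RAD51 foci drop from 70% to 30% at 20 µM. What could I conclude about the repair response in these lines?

You could conclude that 20 µM curcumin substantially impairs the early RAD51 response to irradiation in S-phase cells of these lines. That points to reduced homologous recombination at or before RAD51 loading, provided the unirradiated controls show the usual low background and the drop holds across your repeats.

The EdU gate is what makes this convincing. RAD51 foci form mainly in S and G2, so a drug can lower the overall count simply by shifting cells into G1. You are scoring only cells that were replicating at the end of the experiment, and four hours of exposure leaves little time for redistribution anyway. Matched DMSO covers the solvent, blinding covers scoring bias, and the unirradiated coverslips separate radiation-induced foci from spontaneous ones. A fall from 70% to 30% is a large effect for this assay, and a graded response across your doses would strengthen it.

One might wonder whether growing the cells as monolayers undermines the result, since drug penetration and proliferation differ in a tumour. That would matter if you were predicting an effective dose in tissue. Your question is about the repair response of these lines, and the machinery that resects breaks and loads RAD51 works perfectly well on a coverslip. Treated and control cells share the same culture format, so it cannot by itself create the difference. You don't need spheroids to answer this.

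I would report it as "curcumin reduces radiation-induced RAD51 focus formation in S-phase cells 2 h after irradiation, consistent with impaired homologous recombination." Give the percentages for each line with their unirradiated baselines, and use the three independent repeats as your sample size. The wording matters because a single time point covers either delayed or blocked assembly, and foci measure RAD51 recruitment, which comes before completed repair.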